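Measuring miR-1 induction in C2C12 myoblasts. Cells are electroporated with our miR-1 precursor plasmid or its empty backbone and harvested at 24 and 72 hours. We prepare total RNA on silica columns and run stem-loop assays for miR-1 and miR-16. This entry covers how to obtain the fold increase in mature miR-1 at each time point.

Most people would first run a no-RT control and proceed if it stays flat. That is insufficient, because plasmid passes through the columns and produces false miR-1 signal chiefly during reactions that include reverse transcription.

1. Assemble 5 µg RNA, 40 units of RNase inhibitor, 2 µL of 10× buffer and 4 units of RNase-free DNase I in 20 µL. Keep it at 37°C for one hour to destroy the DNA.
2. Carry a duplicate without DNase through every step, so that handling is matched.
3. Bring EDTA to 5 mM to protect the RNA, inactivate at 75°C for 10 minutes, and chill.
4. Requantify, adjust to 2 ng/µL, and reverse transcribe 5 µL in 15 µL, keeping inputs equal.
5. Using ΔCt = Ct(miR-1) − Ct(miR-16), compute 2^(ΔCt DNase − ΔCt duplicate). Values above one beyond replicate error indicate DNA interference. Check both harvests, since plasmid load changes with time.
6. Include RNA-free plasmid, digested and undigested, because susceptibility varies by assay and digestion can fail.
7. Calculate induction over backbone from digested samples, so that it reflects RNA.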